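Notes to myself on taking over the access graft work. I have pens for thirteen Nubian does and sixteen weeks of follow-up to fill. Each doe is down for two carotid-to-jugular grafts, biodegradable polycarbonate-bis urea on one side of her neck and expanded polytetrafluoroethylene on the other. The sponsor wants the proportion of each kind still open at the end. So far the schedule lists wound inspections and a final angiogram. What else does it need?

It needs to protect the doe herself. Among goats grafted this way, some develop narrowing of both jugulars and brain swelling within roughly four weeks, and have to be euthanized. I can't regard the control side as a safe drain, because the narrowing occurs with both materials. My final angiogram would come three months too late.

Labs differ in their results, so my first few does will be my check. I'll settle neurological humane endpoints with our vet, then record narrowing and flow in both jugulars by Doppler before surgery and every week. Someone must look daily for head swelling, dullness, head pressing, unsteadiness, blindness and seizures. Any of those, or two narrowed veins, means an emergency call to the vet, however well the grafts flow.

In that event I'll first try one graft per remaining doe, randomizing material and side and preserving the other jugular. That doubles the animals per graft and isn't proven protection, so the monitoring stays. Early deaths get a necropsy, and their grafts count in my totals.

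If the first does are healthy and draining freely well past four weeks, I'll keep the pairing and go on watching every one.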